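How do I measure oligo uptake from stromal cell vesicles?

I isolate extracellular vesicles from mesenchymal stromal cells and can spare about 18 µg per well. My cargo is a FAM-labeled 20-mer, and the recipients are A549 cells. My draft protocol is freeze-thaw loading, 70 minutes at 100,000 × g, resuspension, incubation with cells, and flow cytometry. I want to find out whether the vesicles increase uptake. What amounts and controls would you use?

The detail that stands out is 18 µg going back into an ultracentrifuge. With a prep that small, even one run can take away practically all the vesicle-associated oligo signal. Poor pelleting is the main suspect, though cargo may escape too. Your cells would stay dim even if the carrier worked.

Unless you have already demonstrated good recovery, let the unbound oligo stay and control for it:

1. Put your vesicles and 1 nmol of the 20-mer in 20 µL of DMEM or Opti-MEM. Keep the volume small, because loading rises with oligo concentration up to this 50 µM level.
2. Snap-freeze in liquid nitrogen, leave for 10 minutes at −80 °C, thaw at 25 °C, and shake for 10 minutes at 700 rpm. Do this three times in all.
3. **Add the whole tube to the well, with no spin or wash.** Use about 100,000 cells and a final 250 µL of medium with vesicle-depleted serum.
4. **Treat other wells with the same buffer and 1 nmol of oligo alone.** Both then contain 4 µM. Matching only the loaded amount would flatter the vesicles, since most of the input probably stays outside them.
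5. Include untreated cells and a lipofection control. Wash and measure at 4 hours, as 8 hours usually gains little.
6. Report the fluorescence from step 3 minus that from step 4, plus percent positive.

Expect a modest gain, and try doses up to 50 µg if it is marginal. It will not establish encapsulation or arrival in the cytosol.

You can confirm loading by binding a duplicate prep to 4 µm aldehyde/sulfate latex beads, which wash at low speed. Beads given only oligo should stay dark. The spin loss has not been widely tested, so compare beads before and after any cleanup you consider. If you need the loaded dose, or naked oligo enters easily, scale up, purify, and verify recovery.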